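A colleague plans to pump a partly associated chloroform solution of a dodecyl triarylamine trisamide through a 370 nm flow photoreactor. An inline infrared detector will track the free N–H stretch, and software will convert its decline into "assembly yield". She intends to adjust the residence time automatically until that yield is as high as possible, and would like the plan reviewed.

This optimiser could end up rewarding oxidation. Near-UV light oxidises these molecules and depletes free N–H absorbance much more than the small detectable radical population suggests. Association of each radical with several neutral molecules may be responsible, but the changes needed here are the same regardless.

Add an unlit bypass with matching delay and temperature, and record full infrared and UV-Vis-NIR spectra of both streams. Extra N–H loss accompanied by absorption at about 1566 cm⁻¹ and 820 nm identifies the problem. Switching to the growing 3200 cm⁻¹ band will not help, as photo-oxidation products give rise to it.

The software can still calculate 1 − A/A₀ from the free N–H area and a fully dissociated neutral reference at the same concentration and optical path. For oxidised output, label that number "maximum bonded fraction", without subtracting radicals.

She should drop it as the optimisation target and choose the residence time from structural measurements on collected fractions, trying small-angle scattering first if she wants large, durable assemblies.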